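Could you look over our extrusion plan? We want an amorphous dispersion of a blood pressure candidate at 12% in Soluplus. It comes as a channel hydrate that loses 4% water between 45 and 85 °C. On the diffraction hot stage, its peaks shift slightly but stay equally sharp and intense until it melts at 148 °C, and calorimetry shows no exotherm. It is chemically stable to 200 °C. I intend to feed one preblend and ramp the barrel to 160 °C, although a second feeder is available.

Your preblend is the right starting point. Feeding order becomes critical when a hydrate turns disordered on drying and then recrystallizes before the polymer softens. For such a drug, I would melt the carrier first, cool it, and introduce the hydrate just ahead of intensive kneading. Your diffraction peaks survive dehydration, however, which means the water leaves an intact lattice. A cool melt would simply receive ordinary crystals and dissolve them slowly.

Blend the powders uniformly, correcting for water. Each 100 g of dry product needs 12 / 0.96 = 12.5 g of hydrate and 88 g of polymer on a dry basis. Feed this at the main throat and ramp to 160 °C, which is above the melting point and comfortably within the drug's stability range. Use your normal kneading section in the hot zones, vent the moisture, and collect product once torque is steady.

Examine the cooled strand by polarized light microscopy. If you see crystals, adjust mixing, residence time or temperature in the usual way. Then measure drug content, residual water, dissolution and storage stability.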